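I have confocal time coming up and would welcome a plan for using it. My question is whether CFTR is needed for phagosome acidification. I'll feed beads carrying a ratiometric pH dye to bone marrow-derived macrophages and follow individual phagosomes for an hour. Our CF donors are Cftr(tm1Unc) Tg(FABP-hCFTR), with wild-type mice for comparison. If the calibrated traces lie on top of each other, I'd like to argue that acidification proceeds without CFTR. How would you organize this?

Get marrow from a few CF mice that carry no rescue transgene before you use that microscope time. Macrophages cultured from your present strain's marrow express human CFTR, even though the FABP promoter was chosen to confine it to the gut. They have both the transcript and CFTR protein. Matching traces would therefore come from two kinds of CFTR-containing cell, and tracking more phagosomes would not make them evidence that CFTR is dispensable.

First, ask for Cftr-null, F508del or G551D animals, and have the supplier confirm that the line has no gut correction. Keep the request modest, as complete knockouts are often lost young to intestinal blockage.

Second, differentiate their marrow alongside matched wild-type marrow. Include your current strain if you intend to image it, and set aside a dish from each culture for RNA. The check belongs on the mature macrophages, because a genotype doesn't tell you what they express.

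Third, treat the RNA with DNase and run the samples together in an RT-PCR whose primers bind both mouse and human CFTR. A mouse-only assay would make your current cells look like clean knockouts. Give each sample a companion reaction without reverse transcriptase, since carried-over transgene DNA can also yield a product.

Fourth, sequence the amplicons. Human sequence from the gut-corrected cells, with an empty companion reaction, establishes transgene expression. Don't reject F508del or G551D cultures merely for giving a band, as they still transcribe their mutant mouse gene.

Fifth, image and calibrate as you intended, summarizing the traces by donor. The new mice take human CFTR out of the experiment, but their phagosomes may or may not acidify differently. Present any traces from your existing strain as those of transgene-expressing cells.

Give the first confocal session to the transgene-free cultures and their controls, and use it to plan the full series.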